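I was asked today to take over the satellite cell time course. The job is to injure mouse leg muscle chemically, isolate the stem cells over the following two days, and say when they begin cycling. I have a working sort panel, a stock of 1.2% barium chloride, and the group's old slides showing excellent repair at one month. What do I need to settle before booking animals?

A rushed version would report too few cells and too slow a start, and I might mistake both for normal biology. That is what I risk by borrowing the 50 µL injection used for repair work. It wipes out much of the stem cell pool within 18 hours and holds back division. Those old slides cannot reassure me, since the difference has faded long before a month.

My main decision, then, is to give each tibialis anterior 10 µL from a microsyringe, with anaesthesia and analgesia. Even so, I should expect only about half the normal yield.

I'll begin with harvests at 18 and 48 hours, plus uninjured mice, and divide injured counts by uninjured counts. Could a low ratio just be bad digestion? Pax7 staining on sections will tell me. If far less than a third remain at 18 hours, I'll review my delivery. If I find undamaged stretches, I'll work on my aim first.

The support for this exact volume is thin, so my own pilot should set the animal numbers.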